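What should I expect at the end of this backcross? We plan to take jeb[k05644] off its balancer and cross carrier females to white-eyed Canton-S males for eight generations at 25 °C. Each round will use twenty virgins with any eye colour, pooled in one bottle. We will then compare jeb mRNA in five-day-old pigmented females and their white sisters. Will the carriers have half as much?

Best answer: Probably not, and your bottle may hold more than one kind of carrier. You are treating everything that shows a label as one genotype, just after removing what kept its chromosome intact. When a label is present at two sites, recombination produces individuals with either or both, and a yes-or-no score lumps them together.

Your label is mini-white, and this stock can carry a second copy on the jeb chromosome. Expect orange eyes from the intended insertion and red from the other. True heterozygotes have only about a quarter less jeb mRNA, whereas the red derivative has roughly a third more, which is unexplained. A pool could therefore read low, normal or high, depending on its makeup. Both derivatives are homozygous lethal, so that test won't sort them.

Compare eyes at matched age and sex in every generation, and give each shade its own vial as soon as it appears, including the faintest. Let the founders breed, then test them with one primer in the transposon and one in jeb. Positives may still hold both insertions, so continue until their pigmented offspring are uniform, and retest. With that line, expect a shift of about 0.4 cycles, and allow around six biological replicates.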